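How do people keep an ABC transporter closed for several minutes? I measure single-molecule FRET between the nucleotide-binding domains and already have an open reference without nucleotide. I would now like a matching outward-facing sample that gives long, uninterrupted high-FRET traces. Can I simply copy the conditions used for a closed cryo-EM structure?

A structure tells you which state is plentiful, but leaves its duration unknown. The usual catalytic glutamate-to-glutamine mutation holds some transporters closed for tens of minutes, while others reopen as soon as wild type does. Vanadate is also unreliable, leaving some mostly open.

Test both the mutant and wild type with 1 mM orthovanadate against untreated wild type, all in 5 mM Mg-ATP and saturating substrate. Measure closed fraction and dwell time in long, dim recordings, using 1/τ_closed = 1/τ_observed − k_bleach. Accept a trap only if it clearly outlasts both the untreated protein's dwell and your intended recording.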